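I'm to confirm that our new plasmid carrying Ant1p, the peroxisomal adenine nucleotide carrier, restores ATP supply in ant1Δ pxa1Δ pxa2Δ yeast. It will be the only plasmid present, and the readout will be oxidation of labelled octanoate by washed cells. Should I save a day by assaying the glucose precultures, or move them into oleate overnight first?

Feeding a fatty acid before measuring ATP transport gives me pause, because a carrier busy with one cargo can neglect another. A mutant of the immune sensor RIG-I seems to miss viral RNA for such a reason, probably being filled with host RNA. In this yeast assay, oleate yields oleoyl-CoA, which apparently crowds ATP off ABCD2 and ABCD3, so those are tested after growth on ethanol.

But that requires a transporter that accepts both molecules. Ant1p carries adenine nucleotides and isn't an acyl-CoA transporter. The host's own ABCD proteins are deleted, and I'm adding none, so there is no shared carrier to contest.

Glucose, meanwhile, represses the β-oxidation enzymes that I need. I'll induce overnight on oleate at 28°C as usual, wash, and compare an hour's oxidation of 10 µM octanoate with identically grown empty-vector cells.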